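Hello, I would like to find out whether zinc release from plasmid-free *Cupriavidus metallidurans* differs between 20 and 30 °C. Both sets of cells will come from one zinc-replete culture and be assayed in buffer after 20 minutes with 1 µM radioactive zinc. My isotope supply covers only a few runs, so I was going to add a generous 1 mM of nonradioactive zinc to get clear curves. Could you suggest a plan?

Spend your isotope on a 0.1 mM chase. Being generous works against you, because the cells experience the added zinc as a dose of metal. When this strain is zinc-replete and in buffer, expect its initial net tracer efflux to be about 40% lower with 1 mM than with 0.1 mM.

Keep your pulse, take a starting sample, add zinc to 0.1 mM, and filter samples across 20 minutes. At each temperature, plot the fraction of starting label remaining. Then compare the early slopes as net rates under a 0.1 mM chase.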